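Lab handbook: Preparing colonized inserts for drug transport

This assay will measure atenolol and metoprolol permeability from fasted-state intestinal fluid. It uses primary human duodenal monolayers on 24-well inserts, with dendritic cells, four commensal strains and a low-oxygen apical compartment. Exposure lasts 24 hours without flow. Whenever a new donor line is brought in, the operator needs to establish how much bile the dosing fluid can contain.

1. Prepare 4 mM bile salts from 1.95 mM taurocholate, 1.95 mM glycochenodeoxycholate and 0.1 mM tauroursodeoxycholate, with 1 mM phosphatidylcholine. This represents the fasted state.

2. Lay out 0 and 4 mM bile, with and without bacteria, in triplicate on one low-oxygen plate. Tolerance could differ between donors.

3. Add bile and bacteria (10^4 of each strain per insert) together, without first clearing either alone. In this type of culture, bile alone kills most cells and bacteria alone break the barrier, while monolayers given both stay intact. Separate clearance would exclude the working condition.

4. Read live/dead staining and Lucifer Yellow permeability at 24 hours. Dead monolayers can look normal, and leaks inflate drug permeability.

5. Compare the combined wells with those given neither ingredient, since drugs will be tested in the complete system. Record the single-ingredient controls, but allow them to fail.

6. If the combined wells fall short, try 0, 2, 4 and 8 mM with bacteria and choose the passing dose nearest 4 mM. If they match on both readouts, release the line for transport assays at 4 mM.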